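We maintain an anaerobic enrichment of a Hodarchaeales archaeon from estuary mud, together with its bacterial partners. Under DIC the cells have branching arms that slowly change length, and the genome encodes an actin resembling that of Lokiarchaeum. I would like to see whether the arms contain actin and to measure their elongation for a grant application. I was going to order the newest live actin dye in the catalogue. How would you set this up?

The Lokiarchaeum-like actin is what should guide your purchase. Catalogue advantages refer to eukaryotic cells and need not carry over to such a divergent protein. Lokiarchaeum itself stains well with the original SPY650-FastAct but only feebly with FastAct_X or SiR-actin.

Make the original your first candidate. Mix it into a dense culture at 1:1,000, seal it anaerobically over uncoated glass, and allow three hours or longer before anoxic imaging at 640 nm. Your lineage may behave differently, so test other probes in parallel if you can, and settle on the smallest concentration at which arms are both visible and mobile. The bacteria and an undyed sample should show no fluorescence. As a further check, 100–250 ng/ml swinholide A should weaken the signal, although that dose also comes from Lokiarchaeum.

For the elongation figure in your application, use DIC recordings of undyed cells from the same enrichment, dividing change in arm length by time. FastAct can take away roughly half of the growth speed, so measure stained arms as well and present the ratio as the effect of labelling.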